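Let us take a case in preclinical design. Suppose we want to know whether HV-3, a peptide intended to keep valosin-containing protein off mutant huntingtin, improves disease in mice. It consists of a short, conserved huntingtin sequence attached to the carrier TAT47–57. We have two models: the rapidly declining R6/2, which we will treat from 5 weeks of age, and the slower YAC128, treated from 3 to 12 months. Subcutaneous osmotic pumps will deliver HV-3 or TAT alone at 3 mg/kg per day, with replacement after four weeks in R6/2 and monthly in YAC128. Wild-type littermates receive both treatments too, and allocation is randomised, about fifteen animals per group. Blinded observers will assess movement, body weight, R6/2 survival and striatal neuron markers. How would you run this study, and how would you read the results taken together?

We would read better movement and preserved striatal markers in both models, with longer R6/2 survival, as evidence that HV-3 improves disease. We would balance sex and litter, fix primary endpoints beforehand, test at matched ages and compare each HV-3 group with its TAT counterpart. Could repeated pump surgery mislead us? It can affect weight and movement, but both arms share it, so it should not create a treatment difference. Could HV-3 simply make any mouse heavier or livelier? Our treated wild types would reveal that. If they are unchanged while both models improve, the reading holds: HV-3 benefits these mice in both rapid and slow disease.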